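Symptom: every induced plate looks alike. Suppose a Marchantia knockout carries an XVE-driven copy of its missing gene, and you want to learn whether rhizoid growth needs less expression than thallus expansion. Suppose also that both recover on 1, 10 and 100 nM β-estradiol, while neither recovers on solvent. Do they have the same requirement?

Reporting equal requirements could merge two thresholds that both lie below your lowest dose. In moss, rescue can pass through several stages under 1 nM, with a mere doubling changing the developmental state. In a liverwort, this is something to anticipate and test.

Replate on 0, 0.02, 0.2, 0.4 and 0.9 nM and on 1 µM, with wild type on solvent and 1 µM. Score rhizoids and thalli everywhere. Compare transcripts at the two highest doses before calling a plateau, since some lines reach full induction only near 1 µM.

Should you distrust a visible difference between low doses if RT-qPCR shows none? The best guess is that expression is rising by increments too fine for the assay, so place those thresholds by phenotype.

Where neighbouring low doses differ, try doses between them first. Where 1 µM increases transcripts or recovery, titrate from 1 nM to 1 µM. Withhold the claim of equal requirements, and rank the two traits by the lowest dose that restores each.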